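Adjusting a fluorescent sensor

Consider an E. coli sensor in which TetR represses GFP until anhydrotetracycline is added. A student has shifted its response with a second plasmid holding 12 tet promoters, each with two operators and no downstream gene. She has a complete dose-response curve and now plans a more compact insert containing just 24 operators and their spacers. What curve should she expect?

She should expect a lower midpoint, higher leak and smaller fold induction. Counting operators predicts no change, but TetR is captured more effectively by bare operators than by operators within intact promoters, even when no gene follows. She should extend her dilutions downward and measure both plasmids alongside the empty backbone. To retain the original response, she should build shorter bare arrays and select the one whose curve matches. This ranking has little testing across strains and backbones, so her own curves must establish the size of the difference.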